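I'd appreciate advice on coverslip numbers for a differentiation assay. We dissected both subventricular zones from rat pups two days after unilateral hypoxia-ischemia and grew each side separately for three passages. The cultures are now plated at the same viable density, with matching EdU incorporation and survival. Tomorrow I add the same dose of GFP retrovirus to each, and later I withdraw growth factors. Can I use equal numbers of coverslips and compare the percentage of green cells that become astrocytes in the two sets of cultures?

You can use equal numbers and compare the percentages directly. Unequal yield is a concern when retrovirus goes into the ventricles soon after hypoxia-ischemia. At that point the injured side has probably lost many of the dividing progenitors that the virus would label, so its fate percentages describe a smaller total. Your wells contain the same number of living cells, with the same proportion cycling and similar survival. The virus will meet equivalent numbers of targets, and there is no reason to scale up the injured group.

Infect all wells from one virus stock, withdraw growth factors together, and fix on the same day. Stain for GFP, GFAP and an oligodendrocyte marker, then score systematically chosen fields without knowing their origin. Record the green cell count and the fraction in each category, leaving uncertain cells unassigned. Average the coverslips from each culture and pair the two sides by donor, using the pup as your replicate. A difference in astrocyte percentage can then be read as a difference in how these cultures differentiate.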